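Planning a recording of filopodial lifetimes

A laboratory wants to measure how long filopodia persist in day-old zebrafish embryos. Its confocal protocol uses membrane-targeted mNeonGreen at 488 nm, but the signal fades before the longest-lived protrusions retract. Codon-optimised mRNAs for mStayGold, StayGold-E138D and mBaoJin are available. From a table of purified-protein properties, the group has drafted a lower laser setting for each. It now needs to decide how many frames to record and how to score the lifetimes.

Every drafted setting comes from protein in solution, although the filopodia must be detected in an animal. Signal there also depends on how much protein folds, matures and persists. For reasons not yet established, purified values can overpredict embryo signal roughly 1.5- to 3-fold, and even a discounted estimate may supply half the power needed. Thin protrusions then drop out of view and are scored as having retracted.

Start mStayGold at the mNeonGreen power, since the two are about equally bright in these embryos. Double the power for E138D, and calibrate an increase for mBaoJin. All three bleach more slowly than mNeonGreen, and mStayGold is the first choice for a long recording. These guides come from one microscope, with thinner evidence on bleaching, so verify them as follows.

1. Give the candidates and mNeonGreen the same membrane tag and codon optimisation.
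2. Inject about 40 pg of each mRNA at the one-cell stage, together with 40 pg of equally tagged mScarlet3 mRNA to control for delivery.
3. At 24 hours, image three fields in about 20 embryos per construct without changing settings.
4. Subtract each channel's laser-off background, divide mean green by mean red, and average within embryos. Compare constructs with Kruskal–Wallis and Dunn's tests.
5. Calculate B as the candidate's mean ratio divided by mNeonGreen's, taking B = 1 if they are indistinguishable. Below saturation, new power equals old power divided by B.
6. Confirm that raw signal and filopodial visibility are restored.
7. Record several hundred frames in triplicate at several powers. Normalise to starting intensity and compare bleaching at matched initial signal, because equal power flatters dim proteins. Note the power after the objective and the scanned area.

Choose a duration over which filopodia stay detectable. Score each from emergence to retraction, treating those still present at the end as censored.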